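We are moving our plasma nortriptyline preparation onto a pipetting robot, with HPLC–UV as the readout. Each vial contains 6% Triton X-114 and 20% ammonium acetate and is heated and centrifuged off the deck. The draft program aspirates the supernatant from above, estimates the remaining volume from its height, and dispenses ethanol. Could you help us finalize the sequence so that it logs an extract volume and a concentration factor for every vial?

Add a pause before the height reading so that you can remove liquid from below the extract. With 20% ammonium acetate, the surfactant can form a band with aqueous solution on both sides. Aspirating from above has the same weakness as decanting, because it leaves the bottom layer in place. The robot would count that layer as extract, and the ethanol would mix it into your sample. The extra volume dilutes the drug whichever detector you use.

Build the sequence as follows.

1. Run real plasma in a clear vial under your exact conditions. Locate the viscous band and count the layers. This arrangement has been described for only one plasma system, so confirm it in yours.
2. Set the robot to remove the upper aqueous layer, stopping short of the band. Save that liquid.
3. If aqueous liquid lies underneath, pause the run. Guide a microsyringe to the base of each vial and withdraw it slowly, leaving the surfactant behind. Record how much comes out.
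4. During setup, centrifuge the isolated extracts again to check for leftover water.
5. Measure the surfactant volume, Vs, checking the height estimate against a manual measurement. Dispense ethanol only after this reading.
6. Log plasma volume divided by Vs as the theoretical concentration factor. Also log plasma volume divided by the final diluted volume.
7. Test both removed layers for nortriptyline, and determine recovery from samples spiked before and after extraction. Run blank plasma to check for interfering peaks.

Skipping the third step makes the theoretical factor too small by a factor of 1 + Vlower/Vs, however precise the robot is.

If a manual pause is impractical, try 10% salt and raise the pH to help recover this basic drug. Inspect a new pilot vial. If it shows only two layers with surfactant at the base, your original sequence will serve.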